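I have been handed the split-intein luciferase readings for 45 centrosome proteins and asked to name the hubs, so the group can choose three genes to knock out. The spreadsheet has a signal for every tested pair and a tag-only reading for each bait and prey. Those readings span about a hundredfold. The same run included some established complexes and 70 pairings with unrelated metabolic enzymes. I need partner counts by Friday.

My first instinct is to divide each signal, S, by the product of its tag-only readings, B × P. But that assumes background grows in proportion to the product, and it can grow much more slowly. Division would then inflate pairs containing a poorly expressed protein, and I would nominate our faintest constructs as hubs.

So the counts must wait until I have measured the background. Using only the 70 unrelated pairings, I will fit log S = α + β·log(B × P). Every pair then gets the score log S − α − β·log(B × P), its height above that line. I will draw an edge wherever the score exceeds the negatives' 95th percentile.

I need to confirm that those negatives span the candidates' products, and that a few withheld from a trial fit score near zero at both ends. Then I can count partners, remembering that about one in twenty non-binding pairs will pass and that some real partners will be missed. The knockout shortlist comes from that network.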